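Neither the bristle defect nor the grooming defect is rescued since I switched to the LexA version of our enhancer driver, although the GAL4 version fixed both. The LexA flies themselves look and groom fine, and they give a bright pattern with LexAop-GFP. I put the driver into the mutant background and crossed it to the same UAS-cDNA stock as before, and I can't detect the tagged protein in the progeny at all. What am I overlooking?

LexA doesn't bind UAS, so your cDNA isn't being transcribed. It needs LexAop sites, which is why the GFP reporter works while the tagged protein and both rescues are missing.

Check whether a LexAop version of your cDNA exists. Otherwise, move the tagged cDNA into a vector such as pJFRC19 in place of GFP and integrate it, ideally at the same landing site as your UAS construct, provided the driver isn't there too. Allow two to three months, plus crossing into the mutant. Stain for the tag first, and include mutants carrying only LexAop-cDNA to check for leaky rescue.

Meanwhile, use the GAL4 driver for rescue. If you switched to free GAL4 for another manipulation, it may be quicker to do that one with existing LexA and LexAop stocks.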